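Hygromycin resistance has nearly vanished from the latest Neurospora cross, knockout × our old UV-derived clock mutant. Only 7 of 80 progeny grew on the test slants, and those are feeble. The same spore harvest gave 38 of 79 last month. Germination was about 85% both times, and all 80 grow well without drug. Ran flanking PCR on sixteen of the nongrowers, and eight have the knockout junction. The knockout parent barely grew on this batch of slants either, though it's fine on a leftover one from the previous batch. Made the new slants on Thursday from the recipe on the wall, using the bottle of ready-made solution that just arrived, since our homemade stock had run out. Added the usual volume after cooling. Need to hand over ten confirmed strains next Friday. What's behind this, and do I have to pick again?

Your new slants most likely contain too much hygromycin, and you shouldn't need to pick again. The knockout parent struggles only on this batch, and eight of sixteen nongrowers carry the junction, so the cross is fine.

Compare the bottle's concentration with your homemade stock's. Commercial solutions are usually 50 or 100 mg/mL, so the usual volume could have doubled or quadrupled the dose. Remake the slants at your previous final concentration, typically 200 µg/mL, which takes 4 or 2 mL per litre respectively.

If the concentrations match, suspect greater potency than your old stock, or a difference in the medium, since lower salt and higher pH strengthen the drug. Testing both parents at 0, 50, 100 and 200 µg/mL should show within three days which dose stops the clock parent and spares the knockout. If none does, remake the base medium and borrow proven drug.

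Meanwhile, start from the drug-free cultures and PCR the seven feeble growers, which are probably knockouts too. With your eight positives, that could give fifteen. Confirm both junctions and loss of the wild-type gene. If the ten must also carry the clock mutation, expect only half to qualify if it is unlinked, so genotype another twenty or so and start race tubes now. Finally, add the stock concentration to the wall recipe.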